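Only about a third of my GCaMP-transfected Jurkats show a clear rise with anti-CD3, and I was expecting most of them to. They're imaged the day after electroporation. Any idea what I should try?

My best bet is that the cells are still recovering from electroporation. Try imaging at 48 hours, after removing dead cells, and finish with 1 to 2 µM ionomycin, scoring only cells that respond to it.

- If many fail with ionomycin or start bright, suspect damage or overexpression. Use less DNA and analyze moderately expressing cells. If the weak responders are barely brighter than untransfected cells, though, don't cut the DNA, since autofluorescence may dominate their baseline and shrink F/F0.
- If ionomycin works, stimulation may be weak. Try OKT3 at 1 to 10 µg/mL with a crosslinking secondary, at 37 °C in 1 to 2 mM calcium, and record for ten minutes.
- Jurkat cultures can lose surface CD3, so stain for it and thaw an early passage if it is low.

Run untransfected cells loaded with Fluo-4 alongside. If most respond, the transfection is responsible, and a stable GCaMP line is your fallback.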